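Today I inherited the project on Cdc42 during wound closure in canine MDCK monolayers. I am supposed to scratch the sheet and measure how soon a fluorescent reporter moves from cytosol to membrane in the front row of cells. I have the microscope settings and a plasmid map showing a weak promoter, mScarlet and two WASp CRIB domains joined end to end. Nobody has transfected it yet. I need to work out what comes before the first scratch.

The detail that stops me is that the two CRIB domains adjoin. In HeLa cells, that layout goes to the plasma membrane without stimulation, weak promoter or not. In my monolayer I could easily misread it as Cdc42 activity at cell contacts, and I would probably have less response left to see. The evidence is only qualitative, for one construct, and the idea that repetition boosts lipid binding is untested. I have to look in dog cells myself.

My main job is therefore to get a usable baseline. I will make mScarlet–CRIB, CRIB–mScarlet–CRIB and dimericTomato–CRIB. The sandwich and the dimer should partly relieve the premature membrane binding while relocating better than the lone domain. I will image each in unwounded sheets, with free fluorescent protein for comparison, and shelve anything with strong borders.

Then I need a defined stimulus. I will use rapamycin to pull the ITSN1 catalytic region to the membrane and record for about five minutes. I will stick to low expressers, since spare reporter drowns out the fraction that moves.

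My measure will be percent cytosolic depletion, 100 × (1 − after/before), with background removed from both values. As rough guides, I expect a seventh for one domain, a fifth for the sandwich and nearly a third for the dimer, though MDCK may differ. I also need the membrane-to-cytosol ratio to go up, and a membrane marker to show that changing shape is not responsible.

Rac is active at wound edges too, so I will repeat the recruitment with Rac and Rho activators. After that I will test capture by constitutively active GTPases tethered in the nucleus, switching to mitochondria if the reporter cannot enter it. The WASp dimer can bind overexpressed active Rac1, which makes an N-WASP CRIB sandwich my alternative. I cannot claim that either excludes Cdc42's closest relatives. Any new linker or tag means checking the resting image and response again.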